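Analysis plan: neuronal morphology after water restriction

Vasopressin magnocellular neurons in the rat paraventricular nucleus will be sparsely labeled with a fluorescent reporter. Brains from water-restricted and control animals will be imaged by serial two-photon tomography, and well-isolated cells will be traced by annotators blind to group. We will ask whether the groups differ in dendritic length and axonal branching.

Both outcomes depend on compartment assignment. We will set no limit on axon number, since these neurons can bear several axon-like processes and a one-axon rule would transfer their length and branches to the dendrites.

Annotators will first trace all somatic and proximal dendritic outgrowths to completion without labels. At myelinated tracts, they will search the tract and its targets for resumed signal, logging bridged gaps as inferred.

Only then will they assign classes. A main axon must curve beyond the fornix toward the median eminence, and its side branches will be collaterals. A separately arising process will be axon-like if it extends far at uniform width or ramifies widely into thin beaded strands. Short dendritic offshoots with beading alone will be ambiguous.

Origins and branch points will be tabulated by class as lower bounds. Group comparisons will be run with and without ambiguous processes.

Because multiple origins are known from limited material lacking initial segment confirmation, a second annotator will check every origin in the raw images. A count of one is acceptable.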